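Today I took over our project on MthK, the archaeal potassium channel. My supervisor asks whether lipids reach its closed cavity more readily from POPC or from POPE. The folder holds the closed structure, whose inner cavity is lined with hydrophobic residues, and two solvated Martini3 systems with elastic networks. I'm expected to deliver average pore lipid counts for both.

A cavity this greasy may dewet, while my network could hold it wet. Hydration could then decide both how much lipid enters and whether the membranes differ at all. I'll build wet and dry versions of each, weakly restraining the backbone throughout. Drying means removing cavity water and adding a repulsive sphere that acts only on water, sized to empty just the cavity. I'll report the membrane difference for each version, knowing it may vanish when dry. The evidence comes only from BK, so I'll check MthK's hydration atomistically too.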